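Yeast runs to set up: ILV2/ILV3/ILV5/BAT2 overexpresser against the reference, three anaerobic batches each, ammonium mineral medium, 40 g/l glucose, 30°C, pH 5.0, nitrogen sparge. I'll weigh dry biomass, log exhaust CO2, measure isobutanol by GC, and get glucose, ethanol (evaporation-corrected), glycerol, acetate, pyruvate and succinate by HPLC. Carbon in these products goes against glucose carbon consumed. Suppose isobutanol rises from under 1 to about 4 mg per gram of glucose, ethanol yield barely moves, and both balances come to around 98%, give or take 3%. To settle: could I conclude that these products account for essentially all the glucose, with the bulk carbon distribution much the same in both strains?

The product list leaves out 3-methylbutanol and 2-methylbutanol. Bat2 also acts on leucine and isoleucine, and the ILV enzymes supply their precursors, so both alcohols could rise along with isobutanol. Could they hold enough carbon to matter?

A gram of glucose contains 400 mg of carbon. Isobutanol at 4 mg/g carries about 2.6 mg of that, or 0.65%. On ammonium medium there are no supplied amino acids to degrade, and I would expect the two amyl alcohols together to reach roughly a few mg/g at most. Even 5 mg/g would be under 1% of the glucose carbon, and the CO2 released in making them is already counted in the exhaust. To match the 3% uncertainty they would need to reach about 18 mg/g, over four times the yield of the product the strain was built to make. Recoveries near 98% in both strains give no hint of such a diversion, so the product list is adequate.

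Yes, I could conclude that the measured products account for essentially all the glucose, within the precision of the balance. Ethanol and CO2 should carry roughly four fifths of the carbon, with biomass and glycerol making up most of the rest. With ethanol yield barely changed, the bulk distribution is much the same in both strains. The isobutanol increase is more than fourfold, but it redirects only about half a percent of the glucose carbon.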